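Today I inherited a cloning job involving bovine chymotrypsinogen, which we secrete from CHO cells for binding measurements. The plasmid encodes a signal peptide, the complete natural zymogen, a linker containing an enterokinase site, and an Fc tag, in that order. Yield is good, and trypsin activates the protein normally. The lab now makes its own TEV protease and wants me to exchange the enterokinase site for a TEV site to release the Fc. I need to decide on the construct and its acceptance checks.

Removing an enterokinase site from a zymogen construct deserves a moment's thought. It matters when the acidic segment sits ahead of the mature enzyme and is being replaced to change the activating protease. Expression and activatable enzyme can both drop, so the new site looks worse than it is. For that job, I would start with trypsinogen's acidic propeptide upstream of the new site.

Here the site lies after the complete zymogen, in the linker to the tag. The natural activation region stays untouched, and trypsin remains the activator. Nothing about the propeptide is changing, so a direct swap is appropriate.

1. I will replace the linker's enterokinase site with the TEV site, keeping the flexible residues around it so that the protease has access.
2. I will sequence the plasmid to confirm the reading frame and both junctions.
3. I will express the old and new plasmids together, purify both proteins on protein A, and compare yields, as I would after any linker edit.
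4. I will run a small TEV digestion beside an untreated sample, taking aliquots over several hours and overnight. A gel will show the shortest incubation that gives essentially complete release.
5. I will scale up that condition, remove free Fc and uncut fusion on protein A, and remove the TEV protease through its affinity tag.
6. I will check the product's mass and run size exclusion to look for aggregates.
7. I will assay a chymotrypsin substrate before and after trypsin treatment. The released zymogen should have little activity until activated, and should then match our existing material.

If digestion is slow, I will check the TEV batch and linker accessibility. I am ordering the simple substitution, with no extra acidic segment.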